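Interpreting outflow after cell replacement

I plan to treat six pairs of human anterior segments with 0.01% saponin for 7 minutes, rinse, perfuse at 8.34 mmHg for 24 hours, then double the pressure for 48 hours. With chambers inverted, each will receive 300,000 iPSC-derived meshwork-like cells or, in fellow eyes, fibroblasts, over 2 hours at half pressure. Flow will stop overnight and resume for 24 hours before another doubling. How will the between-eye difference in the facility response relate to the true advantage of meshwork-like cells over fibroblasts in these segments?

A healthy meshwork responds to sustained pressure elevation by remodelling its matrix and raising outflow facility, which is flow divided by pressure, over a day or more. Brief saponin treatment kills some of the resident cells and blunts this response while largely sparing the scaffold. Your first doubling documents that deficit in each eye, and the second tests its recovery.

Could inversion, the overnight stoppage or simply more time after saponin restore the response? They might contribute to a before-and-after improvement in one eye. However, its fellow comes from the same donor and receives the same injury, cell number, handling and recovery time. Any recovery from those causes appears in both eyes and drops out of the difference.

The between-eye difference is therefore a fair estimate of the true advantage of meshwork-like cells over fibroblasts in these segments. Express each eye's facility during the second doubling relative to its own baseline just beforehand, subtract within pairs, and report the mean of the six differences with its confidence interval.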